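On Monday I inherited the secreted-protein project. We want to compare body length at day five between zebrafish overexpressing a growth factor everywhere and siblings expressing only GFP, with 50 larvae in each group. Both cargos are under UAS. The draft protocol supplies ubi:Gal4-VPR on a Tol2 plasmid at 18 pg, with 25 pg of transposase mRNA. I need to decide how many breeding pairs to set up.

My first instinct is to set up extra pairs to cover losses, but this driver would probably leave both groups empty. Sustained, ubiquitous Gal4-VPR kills nearly all embryos by day five even at 15 pg. Any larvae I rescued by sheer numbers would probably be weak expressers, which defeats an overexpression experiment.

QF-VPR carries the same activation domain and is far better tolerated, so Gal4's DNA-binding domain is the part to replace. I will move both cargos to QUAS and give both groups the same QF-VPR dose.

Since the dose limits have little independent confirmation, I will first try 1, 3, 7.5 and 15 pg with transposase, using roughly 100 embryos each from three clutches. Transposase alone and a frameshifted driver with transposase will show whether anything besides the protein does harm. I will count normal, deformed and dead larvae through day five.

Injections per group will then be 50 divided by the healthy, expressing fraction, plus some spare. Before measuring lengths, I will confirm that the growth factor is actually made.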